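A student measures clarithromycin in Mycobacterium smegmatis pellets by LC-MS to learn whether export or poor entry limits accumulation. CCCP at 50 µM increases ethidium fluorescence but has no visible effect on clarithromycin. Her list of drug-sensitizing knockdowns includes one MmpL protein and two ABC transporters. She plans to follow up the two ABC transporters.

**1. Is she justified in dropping the MmpL?**

No. A dose that works for ethidium can miss another compound's dependence on a proton-driven family. Evidence for this is limited, so she should match cell density and timing, then test all three genes even if CCCP still has no detectable effect.

**2. How can she separate export from entry?**

She should deplete each protein for 18–24 hours, fix half the culture in 4% paraformaldehyde for one hour, and measure drug in both halves. Using internal-standard-normalized signals, A = pellet / (initial medium × optical density). Each half gets its own R = A(depleted) / A(undepleted). Replicated values above one only in live cells suggest efflux, because fixation stops pumping. Elevation in both suggests an envelope defect. This requires validated fixation, with uptake and breakdown independent of metabolism.

**3. What shows that the protein's activity matters?**

She should complement with guide-resistant active and inactive versions at similar expression, including the operon partner. Only the active version should lower accumulation. Growth is insufficient evidence because inactive protein can partly restore it.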